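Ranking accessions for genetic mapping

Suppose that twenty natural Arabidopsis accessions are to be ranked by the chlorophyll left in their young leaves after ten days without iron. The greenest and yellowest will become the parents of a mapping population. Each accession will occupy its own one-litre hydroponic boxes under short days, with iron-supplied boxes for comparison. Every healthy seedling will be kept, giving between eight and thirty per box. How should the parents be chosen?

Equalise the volume of solution per plant before ranking anything. In hydroponic Col-0, crowding lessens the yellowing caused by iron starvation. Whether other accessions respond alike is unsettled, so guard against choosing a parent that looks tolerant merely because more of its seedlings survived.

Thin every box to the same number, allowing 100–400 ml per plant. Four plants per litre is convenient. Obtain replicates by setting up more boxes, and renew them all on one schedule. After three weeks with iron, withdraw that nutrient alone. Sulphate must remain sufficient, and manganese and zinc must stay at full strength, since their accumulation contributes to chlorosis and diluting the pair relieves it.

Ten days later, extract five 0.35 cm discs from the youngest leaves by shaking in 1 ml of pure acetone in darkness. With A denoting absorbance at each wavelength, chlorophyll in µg/cm² is (7.05 × A661.6 + 18.09 × A644.8) × 1 ml ÷ 0.48 cm². Average within boxes, express each accession relative to its iron-supplied controls, and choose the parents from the ends of that ranking.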